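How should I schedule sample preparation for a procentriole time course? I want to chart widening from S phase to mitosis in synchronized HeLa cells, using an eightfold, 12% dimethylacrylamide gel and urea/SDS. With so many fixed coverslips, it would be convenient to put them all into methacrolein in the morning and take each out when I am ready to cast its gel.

Stagger them so each gets 7–10 minutes in 0.1% methacrolein at 37 °C before gelation. With your chemistry, centrioles in some human cultures expand best in that window, finishing roughly 15% smaller after 20 minutes and a third smaller after 3 hours. Your queue could therefore distort the growth curve, even after you divide by each gel's expansion factor.

Denaturation changes size too, so check that mature centrioles' distal acetylated-tubulin rings work out near 193 nm before reporting absolute widths. Work in small batches and stop every coverslip at 8 minutes.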